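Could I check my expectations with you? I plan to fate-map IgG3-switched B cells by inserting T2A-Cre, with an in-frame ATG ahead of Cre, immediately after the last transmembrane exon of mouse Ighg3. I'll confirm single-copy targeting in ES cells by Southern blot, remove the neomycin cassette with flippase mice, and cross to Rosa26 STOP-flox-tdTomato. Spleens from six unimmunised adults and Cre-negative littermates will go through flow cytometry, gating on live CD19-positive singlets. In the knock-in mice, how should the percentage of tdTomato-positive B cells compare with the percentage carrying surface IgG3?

The obvious expectation is that the two percentages should roughly match. T2A ties Cre to translation of membrane IgG3, so switched cells turn red, with a small excess from cells that have since lost surface IgG3 or switched onward.

But that requires the locus to be silent until switching, and it isn't. Before recombination, the Iγ3 promoter drives germline transcripts through the Cγ3 exons, and some are spliced to the membrane exons, so they will carry your cassette. Many cells make these transcripts and never switch to IgG3.

Could a so-called sterile transcript really produce enough Cre? It has no VDJ, and upstream start and stop codons should make translation inefficient. Still, it is capped, spliced and polyadenylated, and you've given Cre its own ATG. Initiation there, or at an in-frame ATG within Cγ3, would yield active enzyme. The reporter needs only one excision, after which the cell and all its descendants stay red, so even weak, transient expression adds up.

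Then consider the numbers. In an unimmunised spleen, surface IgG3-positive cells are rare, roughly 1% of B cells or less. Labelling just a few percent of the unswitched pool would outnumber them. B-1 and marginal zone cells are likely contributors, since they are long-lived and readily transcribe γ3 in response to microbial signals. Your Southern blot and neomycin removal won't prevent this, and Cre-negative littermates can't reveal it.

So I expect the tdTomato percentage to be well above the IgG3 percentage, probably severalfold, with most red cells still IgM-positive. Add IgM, IgD, CD5, CD21 and CD23 to the panel, and sort red IgM-positive cells to check that the locus is unswitched. As designed, the mouse will report a history of Ighg3 transcription, and red alone won't establish that a cell has switched.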